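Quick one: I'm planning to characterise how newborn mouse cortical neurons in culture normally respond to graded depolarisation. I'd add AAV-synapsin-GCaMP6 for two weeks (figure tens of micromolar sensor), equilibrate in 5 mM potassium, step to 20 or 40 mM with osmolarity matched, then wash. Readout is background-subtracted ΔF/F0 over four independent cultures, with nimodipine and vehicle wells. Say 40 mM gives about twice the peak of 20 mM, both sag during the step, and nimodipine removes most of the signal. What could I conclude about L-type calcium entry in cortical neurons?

The obvious reading is that stronger depolarisation admits more calcium, mostly through L-type channels, which then inactivate.

What could undo that is the sensor itself. GCaMP6 contains calmodulin, and calmodulin bound to L-type channels regulates both their opening and their calcium-dependent inactivation. To interfere, the sensor would need to rival the native supply, and tens of micromolar does: total cellular calmodulin is roughly ten micromolar, with much less free. Two weeks also allows altered calcium signalling to affect transcription and development, while the sensor buffers the transients. Vehicle and nimodipine wells both contain it, so neither would reveal this.

You could therefore conclude that the response in these GCaMP-expressing neurons depends largely on L-type channels, but you couldn't take its size, sag or L-type share as normal. Twice the fluorescence isn't twice the calcium either, since the sensor is nonlinear. To describe normal behaviour, repeat the steps in untransduced sister cultures lightly loaded with Fura-2, or use GCaMP-X, which shields its calmodulin, and check inactivation by voltage clamp.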